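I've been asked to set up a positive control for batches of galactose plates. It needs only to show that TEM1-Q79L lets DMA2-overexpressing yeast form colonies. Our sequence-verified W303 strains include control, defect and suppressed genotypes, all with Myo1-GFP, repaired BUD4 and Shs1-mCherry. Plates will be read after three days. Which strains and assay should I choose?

A mislabelled TEM1 allele would be the usual worry, but the strains are sequenced. I do notice that I'd be borrowing a stock tailored for another job, and such a stock's own traits can masquerade as experimental effects. Indeed, this suppressor restores division by flow cytometry with W303's truncated BUD4, but not with the repaired gene. A claim about timely division would need both alleles.

To mislead me, though, the allele would have to change whether colonies form, and suppressed cells proliferate with either. Mine may well fail their first division and still answer the question.

I'll use the existing strains, spot matched serial dilutions on glucose and galactose, and check that the suppressed strain outgrows the defect strain on galactose.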